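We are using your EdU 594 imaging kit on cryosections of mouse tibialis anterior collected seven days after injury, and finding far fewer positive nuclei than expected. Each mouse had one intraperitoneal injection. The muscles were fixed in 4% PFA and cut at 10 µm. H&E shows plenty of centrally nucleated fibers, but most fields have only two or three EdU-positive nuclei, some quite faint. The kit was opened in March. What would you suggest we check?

My best bet is that the single injection missed most of the proliferation. EdU is available for only an hour or two after injection, and myoblast division peaks around days 2 to 4. If you injected shortly before the day 7 harvest, most central nuclei had already left the cycle, and a few positives per field is expected.

I would check these in order:

1. Check the injection timing. To label the new myonuclei, inject daily on days 2 through 5 and harvest on day 7. For a snapshot of proliferation, inject on day 3 and harvest two to four hours later. A very early pulse can also give sparse, faint nuclei, because few cells are cycling yet and later divisions dilute the label.

2. Confirm the dose and delivery. About 25 to 50 mg/kg is usual. Warm the stock to dissolve it fully. Intraperitoneal injections sometimes go into the gut or fat, which is likely if some mice are much worse than others.

3. Replace the buffer additive. This reducing agent is the component most likely to have deteriorated since March, especially if it has turned yellow or brown. Freshly made sodium ascorbate, at about 10 to 20 mM final, can substitute. Mix the cocktail in the stated order and use it within 15 minutes.

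4. Review the staining. Permeabilize in 0.5% Triton X-100 for 20 minutes, then click for 30 minutes in the dark, before any antibodies. Keep EDTA and azide out of the preceding washes, since both interfere.

The quickest test is to stain small intestine from the same mice alongside the muscle. Bright labeling in the gut points to timing, while weak labeling points to delivery or chemistry, provided you injected within about three days of harvest. If you have no suitable gut, use cultured cells pulsed with 10 µM EdU for two hours. If those stay dim with fresh additive, replace the kit before using more mice.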